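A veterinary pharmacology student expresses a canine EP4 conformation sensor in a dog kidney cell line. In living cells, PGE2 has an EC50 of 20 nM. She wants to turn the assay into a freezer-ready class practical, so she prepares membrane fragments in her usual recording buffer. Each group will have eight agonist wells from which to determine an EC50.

1. What should she do first? She should allow for a membrane EC50 near 200 to 600 nM, spacing the wells in half-log steps from 6 nM to 20 µM.

2. Why not centre on 20 nM, since the sensor lacks amplification? Affinity itself often falls when prostanoid receptors leave intact cells, by roughly 10- to 30-fold in fragments, despite identical buffer.

3. Is that shift guaranteed? No. Reports conflict, and dog cells may behave differently. She should check by taking both preparations to saturation side by side.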